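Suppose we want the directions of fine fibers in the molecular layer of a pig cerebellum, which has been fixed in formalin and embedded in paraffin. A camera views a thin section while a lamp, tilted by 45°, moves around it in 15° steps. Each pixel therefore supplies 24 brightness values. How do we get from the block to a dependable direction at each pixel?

A fiber at in-plane angle θ scatters mainly perpendicular to itself, producing peaks at lamp angles φ₁ = θ − 90° and φ₂ = θ + 90°. Hence θ = (φ₁ + φ₂)/2, modulo 180°. Uneven lighting multiplies the signal, so first divide each frame by a blurred, normalized diffuser frame from that angle.

This calculation requires peaks that rise above noise. Their height depends on the refractive index difference between fibers and their surroundings, so whatever fills the tissue is part of the measurement. Paraffin probably enlarges that difference. After customary xylene dewaxing, the section is nearly transparent. Dense white matter still supplies peaks, but gray matter, such as the molecular layer, yields noise. Stains restore its peaks only partially.

It follows that the section should be cut, dried below the wax's melting point, and scanned still embedded, at a fixed exposure chosen on that slide.

The mechanism is unconfirmed and the evidence sparse. Before staining, verify that the molecular layer gives paired peaks and consistent directions across consecutive sections.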